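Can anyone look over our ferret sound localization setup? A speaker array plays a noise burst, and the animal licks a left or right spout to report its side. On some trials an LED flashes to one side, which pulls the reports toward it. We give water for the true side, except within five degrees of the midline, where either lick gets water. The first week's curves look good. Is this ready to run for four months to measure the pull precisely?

**Best answer:** Outside your free-water zone, errors will fall mostly toward the flash. Leaning against it therefore pays, and the measured pull can fade.

Interleave no-flash trials and, after each trial, jointly refit the psychometric curves using informative priors. Model each midpoint as P_c + D, where P_c is that flash condition's perceptual shift (zero without a flash) and D is a shared spout preference. Reward "right" when speaker position exceeds the posterior mean of P_c, and "left" otherwise. Leave D out, so favoring a spout still costs water.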